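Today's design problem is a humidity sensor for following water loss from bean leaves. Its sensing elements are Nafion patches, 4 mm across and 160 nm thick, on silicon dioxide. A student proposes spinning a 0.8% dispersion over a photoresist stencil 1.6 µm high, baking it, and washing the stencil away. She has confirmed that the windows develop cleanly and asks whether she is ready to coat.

Notice that her dispersion is more than 99% solvent. Divide 160 nanometres by the solids volume fraction, about 0.003, and you get some fifty micrometres of liquid. Her stencil is drowned, despite its tenfold margin over the dry patch. She should start with fifteen to twenty micrometres of resist, so that evaporation leaves separate puddles instead of a sheet that rips. That is the likely mechanism, anyway. We have one lab's experience and no known minimum, so she should coat a test chip and see whether every patch survives, unconnected to its neighbours.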